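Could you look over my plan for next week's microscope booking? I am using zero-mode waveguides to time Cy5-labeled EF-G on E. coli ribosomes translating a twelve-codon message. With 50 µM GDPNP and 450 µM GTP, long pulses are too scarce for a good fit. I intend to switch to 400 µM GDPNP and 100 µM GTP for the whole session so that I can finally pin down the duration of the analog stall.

That switch will probably make the stalls themselves several times longer. Bound EF-G seems to get free by exchanging GDPNP for GTP, and your new mix favors reloading analog.

Divide the session among 0, 50, 200 and 400 µM GDPNP, topping each up to 500 µM with GTP. Record for several minutes under dim light so that bleaching cannot conceal longer pulses. Fit fast and slow exponentials afresh for every mixture. A growing slow fraction with a steady lifetime indicates an intrinsic duration. Growth in both supports exchange without proving it, and means each duration belongs to its ratio.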